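A fish retina stained for a visual pigment's RNA can show crisply labelled cones and still give too low a count. The harsh processing probably tears away patches of cells, so cones are better counted by shape in a retina spared that treatment. The quality of what survives a preparation doesn't reveal what was lost.

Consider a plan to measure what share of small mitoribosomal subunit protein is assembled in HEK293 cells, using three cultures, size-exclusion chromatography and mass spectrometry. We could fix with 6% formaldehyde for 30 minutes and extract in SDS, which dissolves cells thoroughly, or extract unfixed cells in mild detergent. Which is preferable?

The first route puts a severe treatment ahead of the count, allowing poorly anchored parts to detach. SDS corresponds to the retinal processing, and unlinked subunits to the missing cones. Handsome peaks from other complexes would disguise an underestimate of assembly.

Heavy fixation might seem sufficient protection, but these mitochondrial matrix proteins elute as monomers despite it, probably because too few crosslinks form. Choose the native extract, in which they travel together. Confirm both that their profiles correlate and that the peak lies near a megadalton, since similarly sized monomers also co-elute. Adopt a fixed preparation only after showing that it holds a known matrix complex together.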